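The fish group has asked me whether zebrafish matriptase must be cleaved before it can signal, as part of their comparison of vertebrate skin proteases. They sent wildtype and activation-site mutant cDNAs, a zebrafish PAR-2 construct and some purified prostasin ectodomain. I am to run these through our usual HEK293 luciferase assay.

I need their full-length prostasin cDNA too. Uncleavable mammalian matriptase looks inactive with soluble prostasin yet signals near wildtype levels with the anchored enzyme, so using the ectodomain could manufacture a species difference, even with wildtype responding.

I will coexpress active, anchored prostasin with fixed HAI-1, include catalytically dead versions of both proteases, and divide each firefly/Renilla value by its matching no-matriptase control. I do not know whether fish proteins behave alike, so I will compare both formats, with mammalian R614Q and its anchored partner as my positive control.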